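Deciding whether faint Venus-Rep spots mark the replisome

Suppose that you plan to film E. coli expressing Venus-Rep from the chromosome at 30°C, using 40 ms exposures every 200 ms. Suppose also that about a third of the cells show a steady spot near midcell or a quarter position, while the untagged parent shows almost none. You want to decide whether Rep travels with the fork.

That contrast does not establish binding. Under these conditions, Venus expressed from the rep promoter with no Rep attached gives apparently immobile foci in roughly 30% of growing cells. Why they hold still is unexplained. Position is little help, because the midcell and quarter-cell windows span about 80% of the nucleoid and catch most spots by chance.

1. Remove the rep coding sequence from the fusion construct, leaving its transcription and translation signals intact. This Venus-only strain is the control that matters most. Results differ between labs, so obtain your own value from it.

2. Check that it is about as bright as the fusion. A dimmer or brighter control could create a false excess or conceal a real one.

3. Prepare non-replicating fusion cells by washing a stationary-phase culture and keeping it in salts.

4. Film these alongside growing fusion, Venus-only and untagged cells without changing any settings. The untagged cells account for autofluorescence.

5. Score coded movies from three or more experiments. Call a spot stable if it stays within one pixel in three of four frames, and tally transient spots separately.

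6. Subtract the percentage of Venus-only cells with stable spots from the percentage for the fusion. Expect an apparent excess of some 35 points over untagged cells to shrink to about five, which is comparable to variation between replicates. Make the same subtraction using the non-replicating cells.

7. Calibrate sensitivity with tagged replisome subunits. With this kind of imaging, three-copy DnaX and four-copy HolD are visible, but single-copy HolA is not. Confirm where your own limit lies, since fewer copies or short visits can escape notice.

Assign Rep to forks only when both differences in step 6 exceed replicate variation. If the fusion does not rise above Venus alone, write that binding was not detected at your calibrated limit.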